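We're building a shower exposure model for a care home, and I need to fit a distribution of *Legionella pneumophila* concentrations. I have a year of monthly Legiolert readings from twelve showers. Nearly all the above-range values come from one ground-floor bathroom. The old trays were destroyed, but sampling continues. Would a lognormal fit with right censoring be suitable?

Censoring assumes that the true concentration exceeded the tray's limit, and you don't know that yet. A different organism established in one shower can repeatedly saturate its trays while neighboring showers give true positives. Your upper tail, and much of the predicted risk, could then describe the wrong bacterium.

Label last year's values presumptive, since no correction factor can recover them. Collect about a liter from each shower, concentrating the surplus for qPCR and BCYE agar plating.

Most importantly, before any new tray is discarded, select positive wells of both sizes at random and test them by species-specific PCR, handling the cultures at BSL-2. When all n confirm, retain the estimate and record n. The one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n). Otherwise, test every remaining positive and recompute from confirmed large and small wells, or record the sample as unquantifiable, never as zero.

Full trays alongside negative plates and sporadic qPCR detections suggest interference. Fit only confirmed results, censoring those still above range, and maintain precautions for residents meanwhile.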